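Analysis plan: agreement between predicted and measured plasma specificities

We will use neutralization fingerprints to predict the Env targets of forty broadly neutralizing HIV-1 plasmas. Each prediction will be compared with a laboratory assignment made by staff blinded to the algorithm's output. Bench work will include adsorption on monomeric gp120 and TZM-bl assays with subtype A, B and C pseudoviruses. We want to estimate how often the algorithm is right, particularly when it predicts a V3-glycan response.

Reference assignments for N332 will come from glycan knockouts run on every plasma. Adsorption will not determine eligibility, because some N332-dependent broad plasmas retain most of their titer after their gp120-binding antibodies are removed. Calling those samples negative would turn correct predictions into apparent false positives.

First, we will titrate each plasma against single and double N332-supersite knockouts alongside the parental viruses. Fold change will be parental ID50 divided by knockout ID50. A value above 2 in more than three backgrounds, preferably spanning subtypes, will define dependence. This is a practical rule with no demonstrated advantage over alternatives, and it identifies a glycan requirement without confirming an antibody's epitope.

Second, we will test the apex, gp120-gp41 interface and membrane-proximal external region during the same period. Multiple assignments will be allowed, and plasmas meeting no criterion will be reported as unmapped.

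Third, we will adsorb each plasma on gp120 and control beads, verify removal of binding antibodies by ELISA, and compare titers. Laboratories disagree on how well this depletes N332-dependent samples, with some finding most broad activity removed, so we will establish its behavior in our collection.

Fourth, for each weakly depleted plasma, we will select a virus with a knockout fold change above 2, where one exists. Both bead fractions will be titrated together against that parent and its knockout. If the adsorbed fraction still gives a value above 2, we will record that adsorption missed N332-dependent activity. If the parental titer falls and the knockout effect vanishes, we will record that gp120 removed this activity against that virus, and map the remainder elsewhere.

Finally, we will calculate sensitivity and specificity against the knockout assignments. A V3-glycan prediction will be scored as correct whenever the plasma meets the knockout criterion, at any level of depletion.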